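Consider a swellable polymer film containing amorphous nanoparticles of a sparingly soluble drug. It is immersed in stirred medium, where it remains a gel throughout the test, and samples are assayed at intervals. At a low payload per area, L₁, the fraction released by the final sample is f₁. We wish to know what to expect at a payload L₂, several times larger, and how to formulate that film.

Begin with a balance per unit area. Payload L is divided among undissolved particles U, dissolved drug in the gel G, precipitate P and released drug Q:

Q = L − U − G − P.

Drug escapes at roughly dQ/dt = kC, where C is its dissolved concentration in the gel and k describes transport out.

Higuchi's treatment fixes C at one solubility behind a receding front, giving f₂ = f₁√(L₁/L₂). Assuming unchanged Q gives f₂ = f₁L₁/L₂. The latter looks like a floor because adding drug seems unable to lower kC.

However, amorphous particles can supersaturate the gel. If higher loading triggers early precipitation, P grows and C drops toward the precipitate's much lower solubility, while a lightly loaded film may stay supersaturated. The integral of kC can then be smaller at higher loading. Constant mass is therefore no lower bound.

This argument leads to a procedure.

1. Measure release at L₁ and L₂ together, and record complete disintegration times in simulated saliva.

2. Calculate expected sample concentration as measured L × area × f ÷ medium volume. For persistent, heavily loaded hydroxypropyl methylcellulose, take f as a few percent, use low standards and minimize dilution.

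3. Plot both Q and Q/L over time, looking for reduced Q or an early plateau.

4. Exclude bath saturation by comparing dose per volume with measured solubility. Investigate retained drug by assay and X-ray diffraction of the spent film.

5. If Q collapses, shorten the drug's confinement with a faster-disintegrating matrix, such as hydroxypropyl starch, which can release most of the load. Plasticizer swaps and additives useful at L₁ leave the persistent gel largely in place, so expect little from them.

6. Verify the new film's content uniformity and storage crystallinity.

This mechanism is plausible but unconfirmed, and it supplies no threshold, so test intermediate loadings. It should not be presumed for soluble drugs, crystalline particles or fast-dissolving films.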